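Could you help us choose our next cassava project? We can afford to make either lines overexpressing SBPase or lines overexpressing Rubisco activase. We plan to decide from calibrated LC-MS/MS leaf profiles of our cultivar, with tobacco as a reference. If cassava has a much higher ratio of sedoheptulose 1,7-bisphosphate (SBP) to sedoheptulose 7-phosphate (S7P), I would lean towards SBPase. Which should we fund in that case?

Pay for a small labelling experiment before either. Much of cassava's measured SBP can remain unlabelled in ¹³CO₂, whereas tobacco appears unaffected. Your comparison could therefore point to SBPase even if the active ratios were similar, and calibration would give no warning.

First, compare the profiles with and without SBP to see what evidence stands independently of it.

Next, supply ¹³CO₂ to about three leaves of each species under their growth conditions. Freeze-clamp under illumination after 30 and 60 minutes. Measure the isotopologues of SBP, S7P and ribulose 1,5-bisphosphate alongside unlabelled controls.

If all three label alike and heavily, use your totals. If only SBP retains a large unlabelled share, multiply SBP and S7P each by one minus its own fully unlabelled fraction at the plateau. Set the resulting ratio beside the original, treating it as a first estimate because this correction is not established.

Keep SBPase as the favourite if the contrast persists. If it disappears, choose on other evidence, since that result alone makes no case for activase.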